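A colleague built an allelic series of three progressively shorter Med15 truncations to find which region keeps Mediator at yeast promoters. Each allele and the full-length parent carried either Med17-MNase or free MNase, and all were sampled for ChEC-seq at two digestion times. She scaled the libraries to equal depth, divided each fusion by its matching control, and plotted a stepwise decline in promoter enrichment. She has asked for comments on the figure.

Replace the denominator if blots or scaled tracks show that free MNase varies among alleles. Truncations can alter the control's expression and cutting, producing a false decline that survives depth scaling.

Within each library, calculate log2(U/T) per gene, where U covers 500 bp upstream of the transcription start and T covers 500 bp centered on the transcription end. Ends work because they are open, normally lack Mediator, and share that sample's digestion, provided no allele selectively changes their accessibility. Subtract the parent's score at matching times. Plot free MNase's scores separately, and distrust any decline they reproduce.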